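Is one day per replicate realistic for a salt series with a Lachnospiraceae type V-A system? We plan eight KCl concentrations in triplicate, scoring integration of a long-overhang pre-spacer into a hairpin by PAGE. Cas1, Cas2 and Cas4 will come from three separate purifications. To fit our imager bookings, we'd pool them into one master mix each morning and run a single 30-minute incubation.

Your timetable assumes that enzymes acting in succession can be pooled. Whether they can varies even among related pathways, since a partner that stimulates the opening step in one may prevent it in another. If your Cas1 prevents trimming by Cas4, you'll collect 24 blank lanes and may decide that none of the salt concentrations is suitable.

There is reason to suspect this. Separately purified Francisella type V-A Cas1 inhibits its Cas4, perhaps through binding or by covering the DNA, and pooling them gives no detectable integration of untrimmed pre-spacers. That evidence comes from one system, and yours could instead need the proteins together.

Book a pilot day to test both orders. Beside your master mix, try about 5 µM Cas4 alone on the pre-spacer, with DTT, for 30 minutes at 18 °C. Follow it with 1 µM Cas1, 5–10 µM Cas2 and target for 30 minutes at 30 °C. Include a pre-trimmed, no-Cas4 control for the integrase. If only the staged reaction works, schedule both incubations for every replicate and keep Cas4 out of the master mix.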